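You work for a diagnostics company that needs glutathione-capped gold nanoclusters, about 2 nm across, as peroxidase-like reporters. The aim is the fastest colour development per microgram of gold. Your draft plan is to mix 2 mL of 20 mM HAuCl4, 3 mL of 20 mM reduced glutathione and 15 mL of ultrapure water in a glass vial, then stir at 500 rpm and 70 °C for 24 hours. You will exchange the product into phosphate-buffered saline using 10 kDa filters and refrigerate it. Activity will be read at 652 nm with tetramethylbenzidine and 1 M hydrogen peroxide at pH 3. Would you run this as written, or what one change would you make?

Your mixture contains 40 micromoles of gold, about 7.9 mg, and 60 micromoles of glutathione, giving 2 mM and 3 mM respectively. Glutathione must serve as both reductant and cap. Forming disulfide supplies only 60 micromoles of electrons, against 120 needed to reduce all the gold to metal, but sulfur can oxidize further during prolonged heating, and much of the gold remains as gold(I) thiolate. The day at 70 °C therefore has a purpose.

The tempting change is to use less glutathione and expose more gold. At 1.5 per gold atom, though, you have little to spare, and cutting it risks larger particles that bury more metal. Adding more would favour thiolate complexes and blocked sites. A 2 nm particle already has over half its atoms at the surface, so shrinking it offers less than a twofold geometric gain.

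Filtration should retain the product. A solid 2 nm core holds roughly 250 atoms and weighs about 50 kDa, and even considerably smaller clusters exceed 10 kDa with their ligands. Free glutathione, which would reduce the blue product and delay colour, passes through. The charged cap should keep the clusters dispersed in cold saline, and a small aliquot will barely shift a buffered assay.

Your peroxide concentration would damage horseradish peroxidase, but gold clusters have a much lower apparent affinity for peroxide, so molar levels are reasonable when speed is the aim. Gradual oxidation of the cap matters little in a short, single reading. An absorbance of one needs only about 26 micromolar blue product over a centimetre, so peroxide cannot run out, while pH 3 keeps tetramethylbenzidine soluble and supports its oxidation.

What if the clusters were grown at a different pH? You chose the assay's acidity, but the synthesis simply inherits a pH near 2 from its reagents. There, glutathione's thiol is almost entirely protonated. Above about pH 9 it is largely thiolate, a more reactive ligand and reductant, while hydroxide also begins replacing chloride on the gold. The resulting surface could differ chemically, and that effect is not bound by the twofold geometric limit.

This identifies an influential setting without telling you which way to move it. The direction and size are experimental findings, on limited evidence: growth near pH 10 tends to give around thirty times the activity, at similar size and ligand content. The cause is unresolved, and pH 10 may not be the exact optimum.

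I would make the synthesis alkaline. Use 14.72 mL of water and, after mixing the gold and glutathione, add 280 µL of 1 M NaOH to reach about pH 10 before heating. Keep the readout at pH 3. As your gain may differ, compare initial rates with a small unadjusted batch at equal gold.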